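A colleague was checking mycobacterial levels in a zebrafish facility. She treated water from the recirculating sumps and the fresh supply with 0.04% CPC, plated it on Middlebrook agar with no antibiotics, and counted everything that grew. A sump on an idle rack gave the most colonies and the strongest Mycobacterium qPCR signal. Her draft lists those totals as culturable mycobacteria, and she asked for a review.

These totals remain presumptive. Bacteria-rich water can overwhelm CPC, inflating apparent mycobacterial counts tenfold or more even when cleaner samples read nearly true. A strong qPCR signal shows that mycobacterial DNA was in the sump without revealing what formed the colonies. Heterotrophic plate counts would better expose the risk, although tap water benchmarks may not transfer to aquaria. She should randomly select at least a tenth of each sample's colonies, identify them by sequencing or mycobacteria-adapted MALDI-TOF, and scale each total by its confirmed proportion before comparing racks.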